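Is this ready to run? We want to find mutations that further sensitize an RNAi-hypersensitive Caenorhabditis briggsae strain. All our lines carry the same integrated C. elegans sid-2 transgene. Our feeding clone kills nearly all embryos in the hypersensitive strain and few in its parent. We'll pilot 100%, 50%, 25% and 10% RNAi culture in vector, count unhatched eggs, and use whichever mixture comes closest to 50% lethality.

This species normally responds poorly to ingested RNA, but your sid-2 transgene addresses that.

I'm more concerned about starting with a twofold drop in something that barely works in the parental background. With a live-or-die outcome, a marginal treatment can affect almost everyone and still be on the verge of affecting nobody.

If your embryos are only just depleted enough to die, all three dilutions may hatch normally. You would have spent the pilot without finding a dose at which enhancers stand out. I can only suspect this for your clone. The precedent, itself lightly documented, is cel-1 in C. elegans lin-35 mutants, where a lawn of one-third vector can take arrest from almost total to around 5%, probably through a threshold effect.

Make two changes before starting. Move the pilot to 100%, 85%, 75%, 67% and 50%, using density-matched cultures, and add weaker mixtures only if lethality persists. Then replace the 50% lethality target with the strongest mixture giving about 5–20%, checked against vector alone, which leaves ample room for enhancement.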